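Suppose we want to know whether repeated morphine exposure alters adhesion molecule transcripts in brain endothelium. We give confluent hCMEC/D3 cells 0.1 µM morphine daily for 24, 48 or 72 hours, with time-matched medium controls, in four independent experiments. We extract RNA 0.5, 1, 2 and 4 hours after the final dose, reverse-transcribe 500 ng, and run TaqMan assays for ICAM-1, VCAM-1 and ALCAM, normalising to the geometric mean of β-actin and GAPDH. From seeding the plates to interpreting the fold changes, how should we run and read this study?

My signal is target mRNA relative to two reference transcripts, so I first ask what would move it if morphine did nothing. Fresh medium and handling can transiently shift ICAM-1 and VCAM-1 within these four hours, perhaps as much as the drug. Time-matched controls absorb that, provided they get identical feeds. Morphine could also shift the references, but faking a twofold change needs their average Ct to move a full cycle. That seems unlikely at 0.1 µM, and equal RNA input lets me check.

I would seed collagen-coated plates together at matched passage, dose from confluence, and keep serum and hydrocortisone constant, since the latter dampens adhesion molecule induction. Each duration and harvest time gets its own control. I would include no-RT controls, confirm comparable amplification efficiencies, and add a TNF-α well to show inducibility, especially for VCAM-1, which may start near the detection limit.

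The design works as planned. I would analyse ΔCt by treatment, duration and harvest time, blocking by experiment, and report 2^−ΔΔCt against each matched control. No effect would give ratios near one, even if both arms drift. A consistent departure means morphine alters transcript abundance, and growth from 24 to 72 hours suggests a cumulative effect. Surface protein and adhesion need separate assays.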